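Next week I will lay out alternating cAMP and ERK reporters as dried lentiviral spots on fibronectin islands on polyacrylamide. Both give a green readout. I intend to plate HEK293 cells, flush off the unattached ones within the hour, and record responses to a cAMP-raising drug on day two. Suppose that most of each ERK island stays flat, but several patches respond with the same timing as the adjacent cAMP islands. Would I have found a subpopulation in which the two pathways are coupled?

Those patches could simply contain the cAMP reporter. Flushing after attachment increases cross-contamination on this type of array, and so does rinsing before the cells go on. With both reporters green, I could easily mistake misplaced expression for pathway coupling. The flush might carry vector across or relocate cells, and the recording wouldn't tell me which.

So the flush has to go. I'll plate at 40% confluence on a fresh, unrinsed print, wait 30 minutes at room temperature, and put the dish at 37 °C and 5% CO₂ with its medium and floaters untouched. Washing for imaging on day two is fine.

Even then, the odd cell can express its neighbour's reporter, so an isolated patch won't establish a subpopulation. I'll leave unusually bright regions and those with discordant timing out of my island averages. To pursue coupling, I can give the drug to a dish containing only the ERK reporter.

I'll run the array unrinsed, and reinstate a flush only if it proves cleaner than unrinsed dishes from the same printing.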